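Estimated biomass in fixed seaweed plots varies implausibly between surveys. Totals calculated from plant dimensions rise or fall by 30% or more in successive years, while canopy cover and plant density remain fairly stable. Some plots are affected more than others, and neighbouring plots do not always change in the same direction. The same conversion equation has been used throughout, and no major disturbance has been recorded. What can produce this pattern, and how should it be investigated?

My best bet is inconsistent measurement of a few large plants, magnified by the equation. If mass scales with girth squared, a 15% difference in girth changes the estimate by about 30%.

First rank plants by their contribution to each plot's change, and check the top few against the field sheets for unit or typing errors. Then consider these causes in order:

1. Technique varies. Girth jumping while length holds steady, especially between observers, suggests different bundling. Standardise tape position and tension.
2. Clumps are split or merged differently. Look for one large plant becoming two, which alters totals under a nonlinear equation. Tag and map holdfasts.
3. Mussels inflate the widest girth in some years, as can happen in knotted wrack. Check notes and photographs for settlement matching the jumps. If it does, recalibrate using length and girth 2 to 3 cm above the holdfast. This fits less tightly but avoids pulling bound shoots apart, which breaks them.
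4. The equation is being overstretched. Check whether influential plants exceed its calibration range or were unusually fertile or fouled. Extend the calibration and survey in the same fortnight annually.
5. Large fronds really are breaking and regrowing, which cover can miss in a layered canopy. Look for stumps and sharp losses followed by slower recovery.

The quickest field test is to have two people independently measure three erratic and three stable plots on consecutive tides. Differences approaching 30% implicate the method. If they agree, measure, clean and weigh 20 to 30 plants outside the plots. If the equation also holds and past mussel fouling is ruled out, treat the swings as probably real and assess trends across plots and several years.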